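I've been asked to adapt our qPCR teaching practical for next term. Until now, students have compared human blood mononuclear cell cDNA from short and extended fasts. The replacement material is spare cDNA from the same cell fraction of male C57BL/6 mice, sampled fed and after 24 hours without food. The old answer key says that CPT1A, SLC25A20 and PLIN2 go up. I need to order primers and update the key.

Simply ordering mouse versions would have students conclude that the fast failed. In these cells, those PPARα targets behave differently: Plin2 falls, and the other two show no clear rise. I'll order Srebf1, Insig1 and Scd1, which track SREBP-1 repression as insulin drops.

The key will define ΔCt as target minus mean reference Ct and ΔΔCt as fasted minus fed ΔCt, with 2^(−ΔΔCt) expected below one across animals. Labs don't all see this pattern, so I'll test our cDNA and check the fasting records before printing anything.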